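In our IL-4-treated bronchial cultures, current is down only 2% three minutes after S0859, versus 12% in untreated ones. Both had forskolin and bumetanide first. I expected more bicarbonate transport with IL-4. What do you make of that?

My best bet is that three minutes is too early, so I wouldn't conclude yet that IL-4 has reduced bicarbonate transport. In human bronchial cultures, S0859 briefly raises current before lowering it, probably through calcium-activated chloride channels. IL-4 strongly upregulates these, so a larger rise could be hiding your inhibition, though that needs checking. The drug also has to cross the filter, so look for an early bump and whether either trace was still falling.

Also compare the drops in µA/cm², after subtracting the drift just before addition. IL-4 often raises the stimulated current, and 2% of 60 is the same as 12% of 10. A lingering bumetanide response could also account for some of the fall in controls.

S0859 may also be missing some bicarbonate transport. IL-4 increases carbonic anhydrase expression, which lets cells make more bicarbonate from CO2, bypassing the cotransporters that S0859 blocks. It also strongly induces pendrin, whose chloride/bicarbonate exchange is electroneutral, so secretion can rise without appearing as current.

Next time, let bumetanide reach a plateau, add 30 µM S0859 basolaterally, and record for 10 to 15 minutes alongside a matched DMSO control, comparing plateaus. Follow with 100 µM acetazolamide on both sides, then 10 µM apical CFTRinh-172. To see the transient's size and duration, give one insert per condition CFTRinh-172 first. A late S0859 response points to timing, while a larger acetazolamide response after IL-4 supports a shift towards bicarbonate made inside the cell. If you have enough inserts, reverse those two drugs in half, since one supply route can compensate for the other. S0859 also inhibits monocarboxylate transporters, so avoid pushing the dose.

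If both responses stay small, compare the bumetanide-insensitive current in normal Krebs with that in bicarbonate-free HEPES buffer gassed with air or oxygen. To catch the pendrin contribution, you'll need pH-stat or apical pH measurements, with and without apical chloride. Greater chloride-dependent alkalinisation after IL-4 would mean your expectation was right, even with little change in current.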